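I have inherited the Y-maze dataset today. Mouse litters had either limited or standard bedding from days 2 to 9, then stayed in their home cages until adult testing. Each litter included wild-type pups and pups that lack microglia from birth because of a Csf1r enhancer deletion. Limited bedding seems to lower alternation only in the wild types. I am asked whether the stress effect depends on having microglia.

I will test the bedding by genotype interaction, comparing stressed minus normally reared means between genotypes, by sex, with confidence intervals and litter as a random effect.

Could my controls have had a second challenge? That worry arises when newborns receive empty liposomes, which can alter microglia, and it calls for saline and uninjected groups. Here the cells are missing genetically and nothing was injected, so the wild types already show the effect of bedding alone. The four groups will do, and a clearly smaller deficit in mutants would support microglial involvement.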